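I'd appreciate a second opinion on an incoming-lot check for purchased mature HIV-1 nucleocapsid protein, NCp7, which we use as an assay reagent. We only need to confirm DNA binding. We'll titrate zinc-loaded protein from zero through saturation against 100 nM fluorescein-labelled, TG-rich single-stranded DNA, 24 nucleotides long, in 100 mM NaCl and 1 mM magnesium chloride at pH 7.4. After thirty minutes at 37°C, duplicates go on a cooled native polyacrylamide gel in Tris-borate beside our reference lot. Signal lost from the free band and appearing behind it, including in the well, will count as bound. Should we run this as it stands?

The first thing to settle is whether binding is tight enough at your concentrations. NCp7 favours unpaired TG-rich sequence, and at this ionic strength I'd expect affinity in the nanomolar to low hundreds of nanomolar range. Each protein covers roughly five to eight nucleotides, so 100 nM of a 24-mer offers about 300 to 500 nM of sites. The free band should therefore be largely gone by low micromolar protein, and 1 mM magnesium is too little to change that much.

Next comes charge. Three or four strongly basic proteins roughly cancel the DNA's two dozen negative charges, so saturated complexes may barely migrate or may aggregate. That would spoil a stoichiometry measurement, but you count the well as bound, and this aggregation is itself a consequence of binding. Fluorescein brightness could change in the complex, though that should affect both lots alike. Nuclease contamination would send signal ahead of the free band, so it wouldn't meet your criterion.

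Could the protein lose its zinc or its grip along the way? The fingers bind zinc extremely tightly at pH 7.4, your running buffer has no EDTA, and thirty minutes allows little oxidation of zinc-bound cysteines. Some complexes may dissociate during the run, but cooling and low ionic strength work against that, and a trailing smear still counts. The basic residues can also bind DNA when the fingers are damaged, so a shift won't certify folding or chaperone activity. You are only claiming DNA binding, however, and the reference lot should expose a gross loss of potency.

I'm confident this check will answer your question, so run it as it stands.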